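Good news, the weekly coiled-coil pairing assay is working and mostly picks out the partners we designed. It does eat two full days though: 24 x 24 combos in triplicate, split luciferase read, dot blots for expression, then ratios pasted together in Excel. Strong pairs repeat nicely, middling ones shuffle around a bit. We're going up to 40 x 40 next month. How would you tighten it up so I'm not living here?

I'd drop the routine dot blots, script the analysis and replicate selectively. At 40 x 40, triplicates mean 4,800 wells, nearly three times your current load.

- Screen each combination once on each of two days. That's about ten 384-well plates altogether, including controls. If both axes hold the same coils, the reciprocal orientations provide another check.
- Retest only designed partners, surprises and borderline pairs in triplicate. Some shuffling among middling pairs is normal, so report them as a tier.
- Check expression once per construct and DNA batch. Dividing each well by a dot blot adds noise and may cause some of that shuffling.
- Keep normalized stocks in master plates and stamp them out with an electronic multichannel or a borrowed liquid handler. Freeze several weeks of premixed DNA plates in one sitting.
- Have an R or Python script read the exports and plate maps, take logs, subtract row and column medians and draw the heat map. This corrects for generally bright constructs, provided most pairs don't bind.

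Put the same strong, middling and nonbinding pairs on every plate, and keep the delay after substrate constant. Before scaling up, run the script on an old 24 x 24 dataset using one replicate and no blots. If it recovers the same partners, you can drop the extra work with confidence. If it mainly loses poorly expressed pairs, the old ratios may have inflated them. To check, plot log signal against the log product of both partners' expression for a few dozen presumed nonbinders. A tight line with a slope well below one means division was overcorrecting.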